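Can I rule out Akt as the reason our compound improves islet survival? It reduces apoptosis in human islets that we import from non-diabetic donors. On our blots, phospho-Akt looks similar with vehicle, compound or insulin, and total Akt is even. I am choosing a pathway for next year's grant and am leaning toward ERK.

Not yet, because your insulin lane never demonstrated inducible Akt. Imported islets, including non-diabetic ones, often lose insulin and IGF-1 sensitivity, in part because mTOR/S6K1 keeps suppressing IRS proteins.

Quiet mTOR by adding MSDC-0160 (try 10, 20 and 50 µM) alongside 100 ng/mL IGF-1 for 90 minutes, without removing serum. Look for increased Thr308 and Ser473 over total Akt. This may not hold in every lab, so check against vehicle and either agent by itself. Once a control works, test your compound with and without IGF-1 before choosing ERK, since it might itself be a sensitizer.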